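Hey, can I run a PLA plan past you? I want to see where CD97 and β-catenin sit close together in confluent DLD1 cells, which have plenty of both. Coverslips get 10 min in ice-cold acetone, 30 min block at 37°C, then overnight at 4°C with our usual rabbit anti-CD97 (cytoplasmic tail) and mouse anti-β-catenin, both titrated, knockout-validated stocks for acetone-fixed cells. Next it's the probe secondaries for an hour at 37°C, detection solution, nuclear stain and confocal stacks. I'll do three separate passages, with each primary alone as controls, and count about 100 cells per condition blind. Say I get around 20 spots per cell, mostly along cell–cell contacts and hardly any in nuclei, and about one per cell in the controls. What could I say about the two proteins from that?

I first wonder whether abundant β-catenin could generate spots without CD97, through stray rabbit antibody or probe landing beside it. The β-catenin-only control already tests stray probe binding, and gives about one spot per cell. Off-target binding by the CD97 primary would escape that control, but it would have to account for most of a twentyfold excess, concentrated at contacts. With titrated antibodies validated against knockouts under this same fixation, I think that is unlikely.

I also consider what proximity means at a crowded junction. PLA reports epitopes within roughly 40 nm, so two proteins in the same complex or membrane patch can give spots without touching. That limits any claim about binding, but the question here is where they sit close together. Both epitopes are on the cytoplasmic side, and acetone gives access to them, so the geometry is suitable.

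I would say that endogenous CD97 and β-catenin lie in close proximity in confluent DLD1 cells, mainly at cell–cell contacts, with little or no detectable proximity in nuclei. That is consistent with a junctional association, without establishing direct binding. The 20 spots are a relative signal rather than a count of complexes, and the empty nuclei do not mean that β-catenin itself is absent there.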